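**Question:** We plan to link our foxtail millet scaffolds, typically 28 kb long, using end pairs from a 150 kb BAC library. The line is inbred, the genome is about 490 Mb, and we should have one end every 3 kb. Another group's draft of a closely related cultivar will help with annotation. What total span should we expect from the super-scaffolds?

**Best answer:** Your links are about five times as long as the pieces they join. A link that leaps several pieces says nothing about the ones beneath it, so true neighbours can end up in separate chains. Each chain then leaves room for sequence held by the others, and the same ground gets counted repeatedly.

Your BACs would connect roughly every fifth scaffold, so I would expect a span well above 490 Mb, with unreliable local order. This happens in rice even with very dense ends, although I can't give you the excess for millet.

Make intermediate-range joins before using the BACs. That cultivar's draft may supply them without new sequencing, even if it is fragmented, provided genetic maps support collinearity. Align it to your assembly, and join scaffolds that unique anchors place consecutively on one of its scaffolds, requiring two pieces of evidence per join. Borrow order, orientation and approximate gaps, but no bases. Then add the BAC pairs and compare the span with 490 Mb. A large remaining excess would suggest that chains are still interleaved.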